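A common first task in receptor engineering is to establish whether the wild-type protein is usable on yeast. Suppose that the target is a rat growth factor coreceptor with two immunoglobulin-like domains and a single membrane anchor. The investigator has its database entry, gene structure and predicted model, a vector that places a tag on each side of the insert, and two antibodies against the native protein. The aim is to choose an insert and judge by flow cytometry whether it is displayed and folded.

A hasty test of the whole annotated ectodomain can blame the fold for a failure caused by a few terminal residues. The annotation describes topology and may include a hydrophobic stretch between the last domain and the membrane. That stretch, like a retained native signal peptide, can greatly weaken both tags and leave conformational binding near background. Exposed hydrophobic segments probably cause the whole fusion to aggregate inside the cell, which would explain why the upstream tag also suffers.

**Choose the ends.** Leave out the native signal peptide, as the vector provides its own. Mark hydrophobic residues outside the fold at either end, and consider exon junctions as cut sites. Never remove part of the fold, a structural cysteine or a required epitope.

**Compare constructs.** Prepare inserts containing and lacking each marked segment, and run three independent inductions. Set voltages on a separate, well-displayed protein, because untrimmed samples may be very dim. Record the N-terminal tag (total display), the C-terminal tag (full-length display) and both antibodies (folding).

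**Normalize.** For every stain, relative signal equals the construct's geometric mean fluorescence divided by the trimmed construct's. Reduction of both tags shows poorer display. A greater reduction in antibody binding suggests additional misfolding, whereas loss of the C-terminal tag alone suggests truncation.

**Validate and select.** Hold aliquots of displaying cells for ten minutes at temperatures spanning about 45 to 75 °C, then cool and stain them. Antibodies that report folding will lose binding. Keep the construct with the best conformational binding and display.

**Stabilize if necessary.** An unstable fold is only partly rescued by trimming. Introduce about three nucleotide changes per trimmed gene and sort for binding relative to display. Verify hits by an independent antibody, heat denaturation, and size-exclusion chromatography of soluble protein.

The supporting evidence concerns a single protein and the mechanism remains unproven, so measure the effect for every new target.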